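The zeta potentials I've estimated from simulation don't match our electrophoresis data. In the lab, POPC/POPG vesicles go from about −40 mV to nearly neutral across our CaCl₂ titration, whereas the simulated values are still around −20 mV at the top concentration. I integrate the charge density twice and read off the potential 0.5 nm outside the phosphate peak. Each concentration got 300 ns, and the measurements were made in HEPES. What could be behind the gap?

I'd suspect the way you extract zeta first. At 0.5 nm from the phosphate peak you're still among headgroups, oriented water and bound ions, so the potential includes a dipole contribution and can miss some of the neutralising calcium. Read it at several distances out to 1.5 nm, after centring and symmetrising the profile. If it moves by tens of millivolts, the plane could explain your gap. A steadier estimate comes from summing lipid and ion charge inside the plane where water becomes bulk-like, then converting to a potential with the Grahame equation for your mixed electrolyte. Use the same rule throughout, and check it against the calcium-free measurement.

Next comes concentration. A small box has so few ions that POPG can strip most of the calcium from solution, whereas dilute vesicles barely deplete it. Measure calcium in the middle of the water layer and replot against that. If your points shift onto the experimental curve, you've found the cause, and you need more CaCl₂ and probably more water.

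Sampling is third, because calcium binding can take a microsecond or longer to settle. Plot bound calcium against time, and if it's still climbing at 300 ns, extend the top concentration. A second run starting with excess calcium bound should converge to the same value.

If the gap survives those checks, look at the force field. Older calcium parameters generally overbind, which would give the opposite discrepancy, but pair corrections such as CHARMM's NBFIX weaken binding to PC too much, though that is less certain with POPG present. Repeat the top concentration with a scaled-charge model such as prosECCo75, and compare POPC headgroup order parameters with published NMR data. Also count calcium within about 0.325 nm of any lipid oxygen at matching bulk concentration, since similar density profiles can hide different amounts of direct binding.

HEPES binds calcium only weakly, so it's an unlikely culprit, but match the ionic strength, including the NaOH used to set the pH. For small vesicles in low salt, also use Henry's correction instead of Smoluchowski. I'd do the plane, concentration and time checks before running anything new, since they only take an afternoon.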